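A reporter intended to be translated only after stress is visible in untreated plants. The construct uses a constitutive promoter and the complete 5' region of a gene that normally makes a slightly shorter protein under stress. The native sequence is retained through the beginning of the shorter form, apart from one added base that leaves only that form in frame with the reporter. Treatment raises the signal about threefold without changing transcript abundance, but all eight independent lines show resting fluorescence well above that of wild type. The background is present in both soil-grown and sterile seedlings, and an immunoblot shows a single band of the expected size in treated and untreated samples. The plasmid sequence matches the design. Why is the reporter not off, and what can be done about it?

The likeliest cause is leaky scanning. Some ribosomes pass the long form's start codon even at rest and initiate at the downstream one, which a frameshift cannot prevent. Eight similar lines, sterile seedlings and one correctly sized band argue against position effects, infection and autofluorescence.

Keep the whole leader and, if the starts are only a few bases apart, make two changes to favour the first, since either alone may still leak. Give it a strong Kozak context, such as AACA just before the ATG, and add about 15 nucleotides between the starts, such as five histidine codons. Retain your frameshift and avoid creating another ATG. Induction can survive both changes, but this may not hold for your leader, so preserve any uORF or downstream hairpin it depends on.

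Two alternatives deserve a check. A shorter transcript lacking the first start would give the same protein, which 5' RACE would reveal. Also, your added base may have turned the long reading frame into a short uORF, allowing reinitiation, so find where that frame now stops. If it ends before the reporter start, remove the intervening stops so that it overlaps well into the reporter.

In a transient assay, compare the current construct with context-only, spacer-only and combined versions, with and without stress, by immunoblot and fluorescence. Include one whose downstream start is mutated, which should abolish signal. If leak persists or induction weakens, vary the spacer in steps of three bases and adjust the context. Confirm in stable lines, since agroinfiltration may raise background.

If that fails, try a weaker promoter or destabilised reporter, although both also lower the induced signal. For a better induction ratio, combine the leader with a stress-inducible promoter, accepting that it will no longer report translation alone. If you only need to measure translational regulation, keep these lines and normalise to untreated siblings.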